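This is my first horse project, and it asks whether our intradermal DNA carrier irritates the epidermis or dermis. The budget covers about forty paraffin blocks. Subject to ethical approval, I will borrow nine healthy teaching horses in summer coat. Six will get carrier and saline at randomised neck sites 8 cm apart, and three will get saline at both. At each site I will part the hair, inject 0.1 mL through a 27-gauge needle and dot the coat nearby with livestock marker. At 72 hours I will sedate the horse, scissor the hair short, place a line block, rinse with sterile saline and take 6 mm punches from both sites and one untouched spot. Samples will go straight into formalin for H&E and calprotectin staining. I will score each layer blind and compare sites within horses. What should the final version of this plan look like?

Three punches from nine horses make 27 blocks, which leaves room in the budget. Carrier is unlikely to spread 8 cm from a 0.1 mL injection, and the saline sites account for needle injury. Scissoring and rinsing happen too soon before fixation to recruit inflammatory cells, as does a line block placed clear of the sites. Sampling at 72 hours could miss a brief reaction, but it suits a question about sustained irritation.

I am less sure that I can find the sites again. The bleb will be roughly a centimetre across and should flatten within hours. My only guide will then be a dot somewhere nearby, on hair that moves, gets rubbed and is cut off just before biopsy. An error of 5 mm would put much of the punch outside the injected skin, and neither stain would tell me that I had missed. A mild irritant could look harmless, and blind scoring would not reveal the mistake.

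The marks therefore need to be on skin and to define the centre. A tattoo would cause its own inflammation, and close shaving could irritate the epidermis I want to score. Moving the scissoring earlier should expose enough skin for a pen without either problem.

I will keep the design and change how I locate the sites. Two days before injection, I will scissor all three patches short. On the day, I will use a card template and surgical skin marker to place four dots, each 15 mm from the centre of the bleb or untouched spot, and re-ink them daily. At 72 hours I will realign the template before placing the line block outside the dots, then punch where the lines between opposite dots cross.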